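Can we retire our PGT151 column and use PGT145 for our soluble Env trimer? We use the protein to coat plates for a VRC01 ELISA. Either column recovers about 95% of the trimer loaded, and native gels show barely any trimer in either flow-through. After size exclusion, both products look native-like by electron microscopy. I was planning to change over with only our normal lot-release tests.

Yes, your plan is reasonable.

A column change becomes a concern when the antibody captures just part of a mixed population of glycoforms. The captured subset may then bind differently at faraway epitopes, however good its micrographs look. For instance, a selective PGT145 step can leave material that binds less VRC01 and PGT121 than PGT151 material does, although that direction may not hold across genotypes.

Your recovery figures settle the matter. Both columns return about 95% of the input trimer, and the flow-through gels agree. The two products must therefore consist of nearly the same molecules, leaving little room for selection to change VRC01 binding. You have no reason to add a reference column, Fab titrations or glycan mass spectrometry for this switch.

Keep the size-exclusion step, measure concentration and purity, and run your normal ELISA curve beside the outgoing lot. Record the resin and recovery on the batch sheet. Revisit the question if recovery drops substantially, as it might with a new construct or cell line.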